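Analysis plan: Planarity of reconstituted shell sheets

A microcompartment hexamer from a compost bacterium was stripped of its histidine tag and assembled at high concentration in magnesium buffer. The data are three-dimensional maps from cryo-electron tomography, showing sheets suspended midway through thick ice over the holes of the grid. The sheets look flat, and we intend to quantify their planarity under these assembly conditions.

A hasty assessment would wrongly dismiss this flatness as a preparation artifact. That concern arises when untagged sheets adhere directly to mica, where retaining a flexible cationic tag can leave them room to bend. These sheets touch no support, so no tether is needed.

We will trace each sheet's midplane, fit a plane, and report the root-mean-square deviation alongside sheet width and tracing uncertainty. Sheets with no systematic bowing beyond that uncertainty will be classed as flat in this buffer, with no claim about their shape in cells.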